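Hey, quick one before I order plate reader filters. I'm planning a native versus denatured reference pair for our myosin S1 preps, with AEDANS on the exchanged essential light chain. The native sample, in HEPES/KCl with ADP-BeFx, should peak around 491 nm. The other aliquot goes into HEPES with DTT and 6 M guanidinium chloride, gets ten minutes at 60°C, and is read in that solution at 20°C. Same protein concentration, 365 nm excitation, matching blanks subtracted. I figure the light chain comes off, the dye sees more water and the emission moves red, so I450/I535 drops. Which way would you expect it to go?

The direction depends on how sheltered the dye is to begin with. AEDANS emits further to the red as its surroundings become more polar, reaching roughly 500 to 520 nm in water, depending partly on instrument correction. A native peak at 491 nm suggests a partly exposed label, with room for a moderate red shift.

Could the treatment bury it instead? Heating S1 in ordinary buffer aggregates the heavy chain, and a dye caught in aggregates could shift blue. But you heat in 6 M guanidinium chloride and read without diluting it. That is well beyond what should be needed to dissociate and unfold these chains, and it should keep them soluble at 20°C. Any stabilisation by ADP-BeFx would be overwhelmed, while DTT limits disulfide crosslinking and leaves the dye's thioether linkage intact.

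The denaturant displaces a fair amount of water, but the solution still contains around 30 M water and remains highly polar. It may change brightness, which largely cancels in your ratio. Water Raman scatter from 365 nm excitation falls near 417 nm, clear of a reasonably narrow 450 nm filter, and your blanks cover the remaining background.

Would a modest shift be enough to see? Your wavelengths sit on opposite flanks of a band roughly 100 nm wide. Treating it as approximately Gaussian, a 5 nm red shift lowers the ratio by about a fifth, and a 10 nm shift by nearly two fifths. Either should be easy to measure.

I expect the emission to move red and I450/I535 to drop, as you figured. I'm confident of the direction, less so of the size, and would buy those filters.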